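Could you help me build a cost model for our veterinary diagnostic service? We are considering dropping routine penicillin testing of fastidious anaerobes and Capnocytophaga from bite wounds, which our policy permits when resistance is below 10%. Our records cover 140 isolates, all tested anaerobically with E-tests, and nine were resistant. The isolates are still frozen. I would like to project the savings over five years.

Gradient strips can give penicillin MICs that are too low in these organisms, making resistant isolates look susceptible. Your 6.4% is therefore probably an underestimate. Missing something like half the resistance is plausible and would put you over your policy limit. That size is poorly established, so measure it before modeling savings.

1. Revive the 131 susceptible isolates, or a random sample, along with the nine resistant ones. Only the susceptible group can reveal missed resistance.
2. Run agar dilution with twofold penicillin steps across your breakpoint, using Brucella agar containing 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot, include reference strains, and read after 48 hours anaerobically. Keep the breakpoint unchanged.
3. Use the agar dilution rate. If you sampled, calculate p + (1 − p)q, where p is the number of confirmed strip-resistant isolates divided by 140 and q is the fraction of retested susceptible isolates proving resistant.
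4. Compare that rate and its uncertainty with 10%, and project savings only if you still qualify. Continue routine testing meanwhile.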